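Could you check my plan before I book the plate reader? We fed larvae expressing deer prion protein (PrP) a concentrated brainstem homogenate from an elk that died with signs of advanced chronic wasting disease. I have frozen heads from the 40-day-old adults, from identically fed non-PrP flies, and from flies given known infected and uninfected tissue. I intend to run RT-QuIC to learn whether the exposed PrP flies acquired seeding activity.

Seeding activity appears in these heads when ingested prions convert the flies' PrP and enough seeds accumulate to detect. That readout fails after feeding infected blood, which impairs climbing and survival without detectable seeding. Your larvae ate concentrated brain, so RT-QuIC is appropriate, and you can book the reader.

Run all groups in replicate wells with your established threshold. Check that the known infected group reacts and the uninfected group does not. Seeding in your exposed PrP flies, with none in their non-PrP counterparts, then indicates propagation rather than leftover inoculum.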